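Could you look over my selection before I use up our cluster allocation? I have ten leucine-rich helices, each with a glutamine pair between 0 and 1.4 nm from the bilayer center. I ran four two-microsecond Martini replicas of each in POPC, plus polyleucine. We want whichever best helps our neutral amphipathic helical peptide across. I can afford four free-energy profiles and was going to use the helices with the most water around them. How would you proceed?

Taking the four wettest would probably fill your list with pairs at intermediate depth and omit better central ones. Glutamines near the midplane make the lipid tails sparser there while drawing in little water, and that alone helps a peptide through. Switching to thickness would not fix the problem.

Your existing runs are enough to choose again. For each helix that stayed transmembrane, average the tail beads in a slab extending 0.5 nm either side of the center and 2.0 nm laterally from the helix. Sort by how far that count falls below polyleucine's.

Then measure water gained over polyleucine, using 2.0 nm either side and 2.5 nm laterally, and look at individual leaflets for off-center pairs. Plot both against depth with replica errors. Let water decide between close neighbors, and go deeper when neither measure separates them.

Spend three profiles on the leaders and one on the wettest remaining helix. Groups have had mixed success with this reasoning, and that contrast lets you test it on your peptide.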